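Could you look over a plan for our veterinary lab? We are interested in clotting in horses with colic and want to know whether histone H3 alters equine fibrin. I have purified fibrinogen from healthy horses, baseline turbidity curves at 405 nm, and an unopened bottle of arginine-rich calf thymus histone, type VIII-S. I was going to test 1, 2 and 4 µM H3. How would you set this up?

Order recombinant or individually purified H3 for that series. Your bottle cannot substitute, as H4 and H2 variants probably make up most of it and H3 only a small part.

Use the bottle for a separate question about core histones collectively. Try 25, 50 and 100 mg/L against buffer, reporting them as mixed core histones and citing the lot.

Support for that composition is still narrow, so have an aliquot examined by LC-MS/MS and quantitative immunoblotting. Your horse clots cannot provide that check, because turbidity and fiber thickness are unreliable signatures of a fraction.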